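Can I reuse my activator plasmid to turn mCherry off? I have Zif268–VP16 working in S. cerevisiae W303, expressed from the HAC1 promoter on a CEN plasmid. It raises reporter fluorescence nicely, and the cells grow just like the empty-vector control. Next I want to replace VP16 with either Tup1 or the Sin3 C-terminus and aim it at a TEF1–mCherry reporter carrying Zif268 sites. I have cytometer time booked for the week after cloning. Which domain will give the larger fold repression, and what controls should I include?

A quick swap would treat your healthy activator strain as proof that the repressor is safe, and you could reach your booking with no colonies to measure. Zif268 fused to either of those domains can stall growth so badly that nothing is pickable after a week. Your moderate promoter and CEN plasmid will not protect you. Build the repressor on TetR, which allows normal colony growth with the same domains.

The likely reason is stray binding. A site of L bases occurs about 2G/4^L times in a genome of G bases. For Zif268's nine bases, that is roughly 90 sites in yeast, fewer for a GC-rich site but many more if mismatches are tolerated. Cells may put up with stray activation, whereas silencing one essential gene could stop them dividing. The tet operator is 19 bases long.

Here is what I would do.

1. Join TetR, a linker containing an SV40 nuclear localisation signal, and Tup1, in that order. Expect repression on the order of a hundredfold. Cyc8 or Mig1 residues 123–504 should also serve, but the Sin3 C-terminus is much weaker.
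2. Keep your HAC1 promoter, which supplies enough protein.
3. Put four tet operators into TEF1–mCherry. Use that reporter without repressor as your baseline, because the insertions can shift expression.
4. Check growth in the exact W303 derivative you will measure, as background can matter.
5. Look at the histograms. Most cells should be dark, with up to about a tenth brighter, possibly from plasmid loss.
6. Confirm that 50 µM tetracycline restores fluorescence in the whole population.

If you need Zif268, build the TetR version alongside it and see colonies before booking anything. Weaker or inducible expression is unproven. Recruiting Tup1 through the Mig1 C-terminus permits growth, but can leave a mixture of repressed and unrepressed cells.

The growth evidence is limited and qualitative, and the stray binding is inferred. Plating both versions beside an empty vector will show you how your strain behaves.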